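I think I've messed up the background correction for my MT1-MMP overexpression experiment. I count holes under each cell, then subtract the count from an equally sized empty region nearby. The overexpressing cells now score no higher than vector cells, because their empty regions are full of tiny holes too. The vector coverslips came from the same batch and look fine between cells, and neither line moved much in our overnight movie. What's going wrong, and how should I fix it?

You are most likely subtracting real signal. Your correction assumes that empty regions contain only coating defects, but these holes follow MT1-MMP expression on the same batch of gelatin. Since the cells barely moved, footprints are unlikely, provided you filmed them on the same gelatin. My best bet is that they release active MT1-MMP on vesicles, which settle and digest small spots. Shed enzyme or MMP2 activated by MT1-MMP could contribute, although soluble proteases usually cause more diffuse loss.

You can probably fix this with your existing images:

- Drop the local subtraction. Estimate background from cell-free coverslips of the same batch, or failing that, inhibitor-treated ones. If you have neither, report uncorrected values for both lines, since even empty regions on vector coverslips may hold some real degradation.
- Report the percentage of cells degrading, holes under cells per degrading cell, and holes between cells per cell-free area. Keep these separate, because a total understates whichever changes more. Match density and incubation time, as the distant measure doesn't correct for cell number.
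- Where holes merge, use degraded area in each compartment rather than hole counts, because merging can make stronger degradation score lower.
- Apply one threshold rule throughout, checking that the tiny holes survive it, and avoid normalising intensity to the speckled regions.

For the next run, include a coverslip in medium alone and treat both lines with 10 to 25 µM GM6001 from plating. If the distant holes vanish, they depend on metalloproteinase activity. If they persist, examine the coating before seeding and check for handling damage. Add a 4 to 6 hour time point too, and seed sparsely, so neighbouring cells' contributions overlap less. Look through your movie for dying cells, since their membrane debris could also carry active enzyme.

To test release directly, collect serum-free medium for 24 hours from equal numbers of each line, clear it at 300 g and 2,000 g, and incubate it on fresh gelatin overnight. If it makes holes, spin at 100,000 g and compare pellet with supernatant. Activity in the pellet supports vesicles, especially if it blots for MT1-MMP and CD63 and the distant holes stain for both. Concentrate the medium before trusting a negative, and bear in mind that strong overexpression may exaggerate release compared with endogenous levels.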